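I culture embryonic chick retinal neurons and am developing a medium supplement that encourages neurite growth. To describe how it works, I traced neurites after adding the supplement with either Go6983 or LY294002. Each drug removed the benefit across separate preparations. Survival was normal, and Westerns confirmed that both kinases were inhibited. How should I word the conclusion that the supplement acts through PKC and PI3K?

The usual reading counts one required kinase for each effective inhibitor, but that overcounts when the drugs share another target. Yours both reportedly affect L-type calcium channels, which can influence neurite growth. Your Westerns show that the kinases were inhibited without showing why growth stopped, and neither survival nor repetition settles that.

Check for functional channels and other overlapping targets at your doses. Then run the most informative test, which is an unrelated inhibitor for each kinase. For PI3K, use wortmannin at up to 1 µM, replenish it, and confirm that phospho-Akt stays low. Continued growth despite kinase suppression makes the original hit probably off-target.

Alongside this, test nifedipine and diltiazem separately, and titrate all drugs with and without supplement. Try PMA alone, remembering that it tests sufficiency and leaves out atypical PKCs. If the channel blockers work, follow up with knockdown and calcium imaging under your original drugs, since blockers have off-targets too.

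For now, write that the extra growth is "sensitive to Go6983 and LY294002". Name kinases once independent perturbations agree.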